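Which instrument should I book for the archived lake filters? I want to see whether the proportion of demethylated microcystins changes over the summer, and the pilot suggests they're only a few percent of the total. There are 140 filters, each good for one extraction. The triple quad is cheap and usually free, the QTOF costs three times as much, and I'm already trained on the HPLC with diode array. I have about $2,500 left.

Book the triple quad. It has the sensitivity for variants at a few percent, which the diode array could miss or merge with larger peaks. You have about $18 per filter, so price standards and training first.

1. Buy MC-LR, MC-RR and their desmethyl standards, plus any other major pilot congeners, since responses differ.
2. Check recovery on spiked spare filters, sonicating twice in 75% methanol.
3. Use C18 with a water/acetonitrile gradient containing 0.1% formic acid, monitoring the 135 fragment and a qualifier. Desmethyl isomers can coelute and share 135, so report those results as summed isomers. For [D-Asp3]MC-LR specifically, quantify on 539.3 and qualify on 375.2, checking sensitivity first.
4. Randomize sampling dates across batches, with a pooled QC every ten injections, so drift can't mimic a season.
5. Freeze half of each extract in glass for reruns.

If you don't know which variants the lake contains, first run two or three pooled extracts on the QTOF.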